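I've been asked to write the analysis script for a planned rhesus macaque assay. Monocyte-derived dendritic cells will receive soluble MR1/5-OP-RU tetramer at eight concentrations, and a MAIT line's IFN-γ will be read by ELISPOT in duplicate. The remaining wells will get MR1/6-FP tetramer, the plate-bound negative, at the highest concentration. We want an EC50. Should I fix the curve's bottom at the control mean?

That would hang the whole fit on a heavily dosed comparator. When a reference has some activity of its own, the floor is set too high and modest real effects disappear beneath it. I remember this from rat pharmacology, where injected vancomycin is meant to leave gut bacteria alone but lowers their metabolites anyway, possibly by entering through bile. Used as a baseline, it understates what oral dosing does.

If our 6-FP wells respond, I'd similarly lose the low-dose signal, push the fitted EC50 upward and report the tetramer as less potent than it is.

There are grounds to check. With human dendritic cells, concentrated MR1/6-FP can stimulate even though it is silent when plate-bound. That rests on one clone and has no known cause, so for macaques I can only suspect it. I'll ask for 6-FP at all eight concentrations, starting well below 0.1 pM, plus wells with dendritic cells and T cells but no tetramer. The script will take background from those wells, fit 5-OP-RU without subtracting 6-FP, and plot the control separately. If it climbs without reaching a plateau, I'll report the dose where it leaves background.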